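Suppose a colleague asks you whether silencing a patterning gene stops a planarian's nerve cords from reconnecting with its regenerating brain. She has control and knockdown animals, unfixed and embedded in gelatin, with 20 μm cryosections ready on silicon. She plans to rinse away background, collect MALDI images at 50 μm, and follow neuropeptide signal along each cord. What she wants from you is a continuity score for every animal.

A score produced in a hurry could count tears in the section as gaps in the nerve cord. Worse, if the knockdown tissue is weaker, it may tear more and hand you a convincing phenotype.

Where would tears come from? They can appear when you dry the rinsed section, whether you blow nitrogen over it or leave it in a desiccator. The probable reason is capillary pressure, about twice the surface tension divided by the pore radius. In fine pores that means several atmospheres, however patiently you wait. So we dry through supercritical CO₂, which has no boundary between liquid and gas.

Start by photographing the section. Give it 10 s in ice-cold 150 mM ammonium acetate, followed immediately by 30 s in pure isopropanol. Now comes the part to underline: it enters the critical point dryer wet. Cover it with isopropanol, around 10 ml depending on your chamber.

Let bone-dry liquid CO₂ in slowly for 90 s, then at normal flow for 30 s. Flush with liquid CO₂ for 4 min, extending that if solvent lingers. Take the chamber above 1200 psi and 31 °C for 4 min. Ease down to 550 psi, keeping it warm so that liquid cannot form again, and then vent.

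Next, sublime on α-cyano-4-hydroxycinnamic acid to about 0.2 mg/cm². Draw the peptides into that matrix using a humidity chamber with 1 ml of 5% acetic acid, at 85 °C for 225 s.

Expect fewer cracks, though some tissue may still be lost. The evidence is only qualitative and from one species, so photograph again before coating and mark any new damage. Check that the background peaks have disappeared and that familiar neuropeptides fall on the ganglia seen in nuclear-stained sections. Only then score continuity, treating damaged stretches as missing data.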